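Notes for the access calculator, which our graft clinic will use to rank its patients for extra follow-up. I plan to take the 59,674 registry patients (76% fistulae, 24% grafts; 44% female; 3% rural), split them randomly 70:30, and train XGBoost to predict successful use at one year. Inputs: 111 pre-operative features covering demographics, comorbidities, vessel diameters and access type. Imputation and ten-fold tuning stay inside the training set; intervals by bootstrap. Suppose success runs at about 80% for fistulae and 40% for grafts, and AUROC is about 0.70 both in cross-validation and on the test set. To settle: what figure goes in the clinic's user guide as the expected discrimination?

The guide should quote the AUROC measured in test-set graft patients alone, with its bootstrap interval. The pooled 0.70 should not go in. The graft figure still has to be calculated, and it is likely to be much lower, perhaps in the 0.5s or near 0.6.

The reason is that the pooled score gives credit for ranking fistulae above grafts, which is of no use in a clinic where everyone has a graft. AUROC is the chance that a randomly chosen success scores higher than a randomly chosen failure. Per 1,000 patients, these rates give 608 fistula successes, 152 fistula failures, 96 graft successes and 144 graft failures. Fistulae therefore account for about 86% of successes but only 51% of failures. A rule that knows nothing except access type would score 0.5 + (0.86 − 0.51)/2, or about 0.675.

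The other 110 features thus add only about 0.025. If the model generally ranks fistulae above grafts, that corresponds to an average within-type AUROC of roughly 0.55. This is only a guide for grafts, because graft-to-graft comparisons make up about 7% of all success-failure pairs, so the pooled score barely reflects them. Agreement between cross-validation and the test set offers no reassurance here, since both contain the same mix of access types.

The test set will hold about 4,300 grafts, including around 1,700 successes, enough to estimate their AUROC to roughly ±0.02. Check calibration in that subset too, and see how many failures fall within the fraction of patients the clinic can actually follow up. Compare a graft-only model by cross-validation within the training set before making the final test-set assessment.

If graft discrimination comes out near 0.55, the ranking is little better than chance, and the calculator should not be used to allocate follow-up.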